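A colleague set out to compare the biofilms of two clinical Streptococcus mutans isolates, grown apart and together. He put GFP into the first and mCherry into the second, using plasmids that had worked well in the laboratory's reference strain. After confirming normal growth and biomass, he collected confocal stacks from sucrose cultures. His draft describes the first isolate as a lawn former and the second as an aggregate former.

**Review:** The aggregation could belong to the isolate or to its construct. An mCherry construct can change one isolate's architecture and not another's, so success in the reference strain is no guarantee. Normal growth and biomass do not establish normal structure either. The effect is poorly documented and needs checking directly.

He should give each isolate each reporter, then image the four strains separately beside their unlabeled parents, all identically counterstained, in at least three experiments. Only strains that resemble their parents within replicate variation should be mixed. The draft's conclusion should wait until then.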